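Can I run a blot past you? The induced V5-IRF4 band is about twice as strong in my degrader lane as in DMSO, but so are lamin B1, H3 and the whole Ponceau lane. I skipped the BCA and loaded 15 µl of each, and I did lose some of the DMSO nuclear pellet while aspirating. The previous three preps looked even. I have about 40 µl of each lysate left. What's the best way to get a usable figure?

Rerun it with matched loading. Everything is up about twofold, which fits the lost DMSO pellet, so there's no sign that V5-IRF4 itself changed.

Run a BCA on 2 to 3 µl of each lysate, diluted, and load equal protein. That will probably mean about 15 µl of DMSO and 7.5 µl of degrader sample, topped up to the same volume with matching buffer. If they're already in reducing sample buffer, skip the BCA and set the volumes from Ponceau densitometry.

Check the Ponceau before probing, keep exposures unsaturated, and quantify V5 against total protein alongside your three earlier preps. You have enough for two attempts, and an earlier even blot would also do as the representative image.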